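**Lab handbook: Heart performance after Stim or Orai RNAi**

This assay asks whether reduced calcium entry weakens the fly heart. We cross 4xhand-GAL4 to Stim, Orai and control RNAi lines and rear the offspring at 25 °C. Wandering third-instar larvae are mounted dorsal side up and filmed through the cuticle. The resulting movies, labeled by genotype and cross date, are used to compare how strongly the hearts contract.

1. Confirm the stage, because it determines the handling. In adult lifespan assays, these knockdowns damage wings and exaggerate early death, so every group needs clipping at eclosion. Larvae have no external wings to snag, so proceed normally.
2. Measure diastolic and systolic diameters in the same segment of each larva, since width varies along the heart.
3. Calculate fractional shortening as (diastolic − systolic) / diastolic, which allows for heart size.
4. Compare each knockdown directly with control RNAi larvae, since they share its driver and rearing conditions.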